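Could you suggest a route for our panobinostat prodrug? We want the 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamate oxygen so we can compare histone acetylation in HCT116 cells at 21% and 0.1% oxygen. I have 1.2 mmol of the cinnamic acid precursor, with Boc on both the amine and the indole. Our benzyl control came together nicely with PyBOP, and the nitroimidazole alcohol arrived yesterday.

Change the order you used for the control. PyBOP coupling would require the nitroimidazolylmethyl hydroxylamine, which is too unstable to rely on. Alkylate the preformed hydroxamic acid instead, since your Boc groups already block the competing nitrogens.

Activate the acid with 1.5 equivalents of carbonyldiimidazole in dry THF for one hour at room temperature, then stir with 2 equivalents of hydroxylamine hydrochloride for 18 hours. Meanwhile, turn the alcohol into its chloride, a potent alkylator that needs careful containment.

For a pilot, give the isolated hydroxamic acid 20 minutes with 1.0–1.1 equivalents of NaH in dry DMF at −5 °C. Add a matching amount of chloride and leave it for 18 hours, warming to ambient temperature. About 70–85% is realistic. NaH/DMF risks thermal runaway, so work small and never apply heat.

Verify O-attachment by carbon NMR and a negative ferric chloride test. Deprotect for an hour with TFA and triisopropylsilane in dichloromethane, then purify by reversed-phase HPLC. Check for residual panobinostat, which would raise acetylation in your oxygenated cells.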